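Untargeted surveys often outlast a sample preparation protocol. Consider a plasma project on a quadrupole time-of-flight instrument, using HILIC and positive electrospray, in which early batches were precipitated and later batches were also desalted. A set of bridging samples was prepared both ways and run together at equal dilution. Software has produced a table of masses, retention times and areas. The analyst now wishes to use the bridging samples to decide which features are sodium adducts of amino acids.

Most people would first label the features that shrank after desalting as adducts and discard that label for any that grew. This rule can misclassify the [M+2Na−H]⁺ ions of polar amino acids. Their areas depend on the product of recovery, ionization efficiency and adduct fraction. Removing over nine tenths of the sodium can leave enough to form adducts while relieving severe suppression, so the product rises.

Assign adducts instead by co-elution and accurate mass, looking 43.964 above the singly protonated ion. Locate the sodium band through its formate cluster at m/z 226.95. Among polar amino acids eluting after it, growth is compatible with an adduct assignment. Shrinkage is expected only among the earliest and least polar, including tryptophan and leucine. Compare absolute areas for each ion form separately across the bridging pairs.

The pattern is not widely tested, and its cause remains a hypothesis. To examine it, infuse labelled amino acids after the column and compare 100 × (extract signal / solvent blank signal) − 100 between preparations. Values that become less negative indicate reduced suppression.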